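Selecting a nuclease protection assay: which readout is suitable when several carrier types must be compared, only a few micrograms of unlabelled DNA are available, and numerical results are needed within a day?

Use a PicoGreen plate assay after releasing the DNA from its carrier. It needs only nanograms and takes about three hours.

1. Prepare triplicates containing 100 ng DNA, with and without DNase I, including naked DNA.
2. Digest in buffer containing magnesium and calcium, starting with 0.1 U for 15 to 30 minutes at 37 °C. Stop with excess EDTA.
3. Release with heparin (about 1 mg/mL) for polycations, adding Triton X-100 for lipids.
4. Dilute and read against standards in the same mixture, since release agents affect fluorescence.
5. Report each result relative to that carrier's undigested control, checking that its recovery is near complete.

PicoGreen also detects fragments, so choose qPCR if survival of a particular region matters, or gel densitometry if you need to see nicking.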